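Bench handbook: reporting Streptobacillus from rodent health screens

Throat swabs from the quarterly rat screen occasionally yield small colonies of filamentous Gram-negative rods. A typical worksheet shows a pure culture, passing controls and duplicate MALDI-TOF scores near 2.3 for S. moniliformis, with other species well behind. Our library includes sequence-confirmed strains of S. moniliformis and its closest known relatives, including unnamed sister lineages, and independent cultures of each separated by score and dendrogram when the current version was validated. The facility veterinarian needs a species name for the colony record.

Report such an isolate as Streptobacillus moniliformis from the MALDI-TOF result.

A high score can mislead when a library lacks close relatives. A sister species shares many protein peaks with the familiar one and, having no entry of its own, may pass 2.0 under the wrong name even though distant relatives fail. Such a library supports only "Streptobacillus sp." until sequencing settles the species. Here the closest relatives compete for every match and are known to separate, so the routine procedure applies.

1. Confirm that the culture is pure and the controls passed. Mixed growth or poor calibration can spoil a match against any library.

2. Check that the run used the current library, including our added entries. The validation covers that set of spectra, and a search of the manufacturer's entries alone may omit the relatives.

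3. Read the ranked matches for both spots. Accept S. moniliformis when it leads with at least 2.0 and the other species trail as they did during validation. Outscoring the nearest relatives is what makes the result specific.

4. Enter the species, scores and library version in the colony record. This lets a later reader see what supported the name.

5. Release the report without further identification tests. Sequencing is unnecessary for a clear call from this library. The diagnostic 16S PCRs can also amplify relatives, and neither biochemistry nor G+C content separates these species reliably.

6. Repeat any weak or ambiguous result from a fresh preparation. If it stays unclear, withhold the species name and send it for sequencing, because it falls outside what we validated.

Experience with sister species is mixed between laboratories, so performance elsewhere may differ from ours. After a library update, rerun the nearest relative and check both its scores and its place in the dendrogram.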